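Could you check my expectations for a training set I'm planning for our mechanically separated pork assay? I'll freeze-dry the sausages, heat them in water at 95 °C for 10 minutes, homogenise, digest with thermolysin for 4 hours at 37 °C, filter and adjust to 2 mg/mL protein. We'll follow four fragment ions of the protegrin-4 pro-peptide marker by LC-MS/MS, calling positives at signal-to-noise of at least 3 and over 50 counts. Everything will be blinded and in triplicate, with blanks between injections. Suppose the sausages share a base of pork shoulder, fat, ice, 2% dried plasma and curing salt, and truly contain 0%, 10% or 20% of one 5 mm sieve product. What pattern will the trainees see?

The marker begins in neutrophils and their precursors, which store protegrins as pro-forms and are concentrated in bone marrow. Mechanical separation presses marrow into the product, whereas shoulder and fat contribute only a little residual blood.

Dried plasma is the other possible source. At 2%, it corresponds to roughly 20 to 25% liquid plasma, so it deserves an estimate. However, centrifugation removes most white cells, leaving mainly protein released before separation. Assuming roughly a microgram of precursor per millilitre gives about 0.2 micrograms per gram of sausage. Marrow plausibly holds around a milligram per gram, so a sieve product containing a few percent marrow would supply several micrograms per gram at 10% inclusion. These are very rough figures, but they put plasma about an order of magnitude lower. It would cause positives if the cutoff were sensitive to around 1% sieve product, or if the plasma had suffered substantial cell lysis.

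Loss during preparation is less concerning. Freeze-drying retains the protein, and heating denatures it without destroying the sequence. Any protein that leaches out remains available provided the heating water stays in the homogenate. Thermolysin releases the soluble marker before filtration, and adjustment to 2 mg/mL treats these similar recipes almost equally.

The likeliest pattern is therefore negative calls at 0% and positive calls at 10% and 20%, with four co-eluting fragment ions and roughly twice the signal at 20%. Running the 0% sausage beforehand will confirm that this plasma lot stays below the cutoff.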